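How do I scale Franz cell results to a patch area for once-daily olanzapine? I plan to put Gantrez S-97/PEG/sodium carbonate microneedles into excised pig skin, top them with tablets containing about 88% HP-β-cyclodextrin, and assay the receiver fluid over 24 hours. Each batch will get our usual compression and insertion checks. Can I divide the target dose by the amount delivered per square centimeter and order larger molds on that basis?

That division gives a first estimate, but change the gel before collecting the numbers. Otherwise you will be sizing a patch that leaves its tips behind. Your Gantrez recipe does this in excised pig skin after 24 hours beneath olanzapine tablets with around 80% or more HP-β-cyclodextrin. Compression and insertion checks won't catch it, since the dry needles perform well.

Here is the order I would work in.

1. Make an aqueous blend containing, by weight, 15% PVA (85–124 kDa, 87–89% hydrolyzed), 10% PVP (58 kDa) and 1.5% citric acid. Cast it, dry it and cure it for three hours at 130 °C. These needles come out complete under such tablets. They swell only about a fifth as much in buffer, but olanzapine delivery is at least as good.

2. Keep the cyclodextrin. Gantrez does hold on to its tips under glucose, but a glucose-based tablet gives no detectable delivery of this poorly soluble drug.

3. If scaling up changes the tablet formula, or you prefer another gel, check that combination first. Put about five arrays under the actual tablet and five under glucose, in excised skin over 37 °C buffer, for the whole wear time. Withdraw them identically and count absent tips and buried fragments under a microscope. Accept the combination if the tablet dissolves and all needles are whole. If tips come off, change the gel and repeat. If the glucose group also fails, look into cure, swelling and handling too.

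4. Measure delivery with the final combination. Calculate Q, the cumulative amount per square centimeter of array at 24 hours, correcting for the drug withdrawn in earlier samples.

5. Estimate the area as the required daily delivered dose divided by Q, which gives you a prototype size based on excised skin.

Order your molds using the Q you obtain with PVA/PVP.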